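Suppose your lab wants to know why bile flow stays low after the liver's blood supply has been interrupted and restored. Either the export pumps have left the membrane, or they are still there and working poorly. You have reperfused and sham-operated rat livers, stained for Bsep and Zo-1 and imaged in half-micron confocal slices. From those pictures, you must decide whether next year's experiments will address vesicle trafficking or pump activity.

A false negative here would cost you a year, so think about where you read the signal. Most of you would choose the middle of the canaliculus. But a slice that thin can pass through microvilli or open lumen, and a healthy canaliculus may therefore look empty. Center ratios and inside/total fractions tend to understate retrieval, and you could wrongly conclude that the pumps never moved.

Let the junctions tell you where the membrane is. Draw lines squarely across straight canaliculi, and keep those with two clear Zo-1 peaks whose heights agree within 15%. Now add up Bsep in a 0.5 µm window centered on each peak. Divide by the sum from the next 0.5 µm outward and a deeper 1 µm cytoplasmic window, again on both sides. The middle gets no window at all.

Average by rat. A lower ratio after reperfusion points you toward trafficking. Before trusting an unchanged ratio, show that it falls in tissue with known retrieval. The lumen explanation is plausible but untested, and that control tells you whether the measurement works in your hands.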